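Swollen, broken mitochondria in the muscles of flies lacking parkin carry a chemical tag of damage. Purify the mitochondria by centrifugation and most of that signal vanishes, probably because the abnormal ones go out with the unwanted fractions.

Monocytes likewise become scarce in counts of blood cells labelled overnight with an imaging emulsion. They may be stranded on the plastic, although loss of their identifying marker is also possible. Both cases warn that collection can exclude the very material of interest.

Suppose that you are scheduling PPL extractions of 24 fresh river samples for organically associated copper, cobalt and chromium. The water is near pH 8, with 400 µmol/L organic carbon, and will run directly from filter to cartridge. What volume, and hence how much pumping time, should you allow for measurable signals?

The timetable depends on a selective capture step, and whatever that step rejects never contributes signal. Like the damaged mitochondria, charged ligands would be discarded, along with their metals. You could pump for hours and still barely detect chromium.

At pH 2, fourfold better organic retention outweighs dissociation, giving about twice the copper, four times the cobalt and tens of times the chromium. Copper's improvement does not extend to mid-estuarine salinity.

1. Allow time after filtration to reach a measured pH of 2 with trace-metal-grade HCl.
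2. Pilot one litre, loaded slowly onto a conditioned 0.5–1 g cartridge.
3. Check each metal against procedural blanks, especially chromium, and set volumes and pumping times from that run.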